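Read hastily, stool DNA from people with short bowel syndrome suggests that nearly all can perform a certain bile acid conversion. Several pathway genes are present even where the products are scarce, probably because bacteria without the pathway carry related genes. An indicator can lose its exclusivity in a disturbed system.

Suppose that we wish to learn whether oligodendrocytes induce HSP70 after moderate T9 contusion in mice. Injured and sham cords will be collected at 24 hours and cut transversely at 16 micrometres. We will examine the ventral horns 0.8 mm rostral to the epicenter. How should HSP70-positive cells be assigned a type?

This too requires recognising one population amid upheaval, when its usual identifier may be shared by others. The conventional antibody, CC1, is the counterpart of the pathway genes, and neurons are the potential extra carriers. Their HSP70 could create an apparent induction in oligodendrocytes even if none occurred.

Grey matter neurons this close to a contusion can be CC1-positive at 24 hours, despite the marker's reliability in sham grey matter and injured white matter. CC1 alone therefore cannot assign the signal. Stain HSP70 and CC1 together with NeuN and SOX10. Require both CC1 and nuclear SOX10 for an oligodendrocyte, and suspect a neuron wherever a large cell has a large, pale nucleus, even if NeuN is weak. Calculate HSP70 positivity per animal, separately for confirmed oligodendrocytes and neurons.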